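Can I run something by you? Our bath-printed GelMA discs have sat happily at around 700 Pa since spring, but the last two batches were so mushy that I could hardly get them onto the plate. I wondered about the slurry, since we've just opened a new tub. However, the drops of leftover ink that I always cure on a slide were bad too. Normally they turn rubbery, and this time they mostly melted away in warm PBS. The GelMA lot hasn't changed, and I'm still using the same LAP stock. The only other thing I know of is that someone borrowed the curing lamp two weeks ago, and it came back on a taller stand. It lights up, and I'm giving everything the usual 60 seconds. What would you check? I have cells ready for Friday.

I'd check the lamp height first. The slide drops never touch the slurry, so their melting points to undercuring, and the taller stand fits the timing. Doubling the distance can cut intensity to roughly a quarter.

- Put the lamp back at its old height and check that nobody changed the power setting, wavelength or filter. If you can borrow a radiometer, measure at the sample position.
- Cure drops of the same ink for 60 seconds at the current and old heights, then leave them in PBS at 37 °C for 30 minutes. If you don't know the old height, try half the current distance. If only the closer drops stay rubbery, you have your answer.
- Include a drop made with fresh LAP at the lower height, since stocks can deteriorate, especially with light exposure. If only that one sets, replace the stock. If none do, try another lamp of the same wavelength.

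If the stand won't go lower, raise the samples on a box. That's better than curing for longer, because oxygen inhibition makes dim light less effective even at the same total dose.

Before Friday, print a few cell-free discs in the new slurry and confirm that they're back near 700 Pa. I'd only suspect the tub if the drops recover and the discs don't. Once it works, mark the height on the stand.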